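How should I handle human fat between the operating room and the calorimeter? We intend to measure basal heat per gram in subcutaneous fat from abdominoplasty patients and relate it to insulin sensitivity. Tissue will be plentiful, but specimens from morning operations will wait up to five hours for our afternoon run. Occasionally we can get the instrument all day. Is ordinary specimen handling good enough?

If ordinary means on ice, test it before committing your cohort. In mouse brown and inguinal fat, six iced hours lower basal heat, while DMEM at 37 °C largely preserves it. Mouse brown fat loses about half even in cold BIOPS and still responds strongly to isoproterenol, so responsiveness cannot certify a baseline. Whether human fat behaves likewise is unsettled.

Use one of your full instrument days. Divide a specimen between ice and 37 °C, using high-glucose DMEM with GlutaMAX, HEPES and 1% BSA, and hold both portions for five hours. Fresh tissue in the same run is the best reference. If you cannot get a later sample from that donor, measure a third portion immediately after excision, with identical settings and blanks. Repeat with several donors and compare absolute, blank-subtracted basal heat per gram.

Warm DMEM is the likelier match to fresh tissue, going by the mouse depots. Shorten the wait or stagger runs should it fall short. Once it matches, send a 37 °C carrier of that medium to every operation and use that holding time as your cutoff.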